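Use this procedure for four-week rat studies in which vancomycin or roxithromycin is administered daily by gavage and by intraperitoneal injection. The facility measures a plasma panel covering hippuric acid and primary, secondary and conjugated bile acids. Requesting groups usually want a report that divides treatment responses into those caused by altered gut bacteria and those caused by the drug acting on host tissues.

These plasma signals are made jointly by bacteria and host. The liver conjugates primary bile acids, which bacteria deconjugate and convert to secondary forms. Hippuric acid comes from host glycine conjugation of partly microbial benzoate. Injected antibiotic may reach those bacteria even when clearance is mainly renal, so never assume that an injected arm spares the gut.

1. Include untreated animals and a vehicle group for each route, because dosing procedures themselves alter metabolites.
2. Bleed on days 7, 14 and 28 with fixed fasting and clock times. Set group sizes from pilot variance, since cholic acid can vary a thousandfold among controls, dwarfing technical variation of around 10%.
3. Measure fecal drug and community composition in injected as well as oral animals. This tests gut exposure directly. Stable composition alone is insufficient, because metabolites can shift without it changing much.
4. Compute log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects and animal as a random effect to account for repeated bleeds. Contrast every arm with its vehicle.
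5. Interpret markers individually, because their selectivity differs. Anticipate lower hippuric acid and secondary bile acids by both routes, generally more so orally. Higher taurine-conjugated primary bile acids better indicate gut exposure, but intraperitoneal vancomycin may not raise them, and that does not exclude microbial effects.
6. Cluster the contrast t-values of responsive metabolites by Ward's method. If an injected arm sits with the oral arms and several secondary bile acids fall repeatedly, do not subtract it as a systemic baseline. This decision matters most, because subtraction could remove real microbial effects.
7. Review kidney injury markers before attributing hippuric acid changes to bacteria, since vancomycin can be nephrotoxic.
8. State the limits in the report. These expectations rest on sparse evidence in male rats, and biliary delivery is a hypothesis. Subcutaneous dosing is not an established remedy. Repeat these checks for other routes, drugs, species or single doses.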